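Frozen rabbit serum makes a tempting comparator for a new vaccine. However, antibody potency can differ between cohorts immunized identically, and nobody knows why. Assaying old and new samples side by side leaves that difference intact, ready to be credited to the vaccine.

Similarly, a brain-scan denoiser that starts randomly removes different components on each run, sometimes reversing which pipeline seems cleanest. Resampling the participants from one run conceals this. In both cases, the replicates share the very thing that moves the result.

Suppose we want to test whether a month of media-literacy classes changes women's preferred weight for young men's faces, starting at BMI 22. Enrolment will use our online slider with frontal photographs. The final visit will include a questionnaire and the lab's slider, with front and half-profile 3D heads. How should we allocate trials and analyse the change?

Each time point has its own method, so extra trials will only sharpen a confounded difference. Format is tied to visit as cohort is to vaccine, and useless classes could appear to abolish a preference for thinness. Unlike random starts, this won't average away.

Expect two-view 3D alone to add around 1.4 BMI units, far more than changing raters does. That estimate is unexplained and too thinly supported to subtract as a correction.

1. Use one format at both visits, including for controls.
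2. If both formats are wanted, divide each visit's trials between them in randomized blocks.
3. Calculate change within each format, and test for an interaction before pooling.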